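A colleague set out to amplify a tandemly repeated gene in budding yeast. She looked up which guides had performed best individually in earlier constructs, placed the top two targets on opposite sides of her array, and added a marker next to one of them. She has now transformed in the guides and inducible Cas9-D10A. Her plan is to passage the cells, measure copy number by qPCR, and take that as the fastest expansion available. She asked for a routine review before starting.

The choice of two top performers needs revisiting. Their effects cannot be assumed to add, and strong nicks on both flanks can expand an array slowly or not at all. A strong nick opposite a milder one can instead yield two or three times the summed solo rates.

She should first find out how strong her guides are where they now sit. The marker may have moved one target far enough to reduce its activity. If that guide proves almost inert alone, she should keep it in the comparison, because it could be an excellent partner. If both remain strong, she should replace one with a guide giving roughly a third to half of the other's rate, and also try a weak one.

For each design, she needs both single guides, the pair, and a no-guide control, induced in triplicate for about three days. She should calculate (final copies − initial copies) / generations and retain the fastest pair. The case against two strong nicks rests on only a few examples, so her original pair is worth running alongside.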